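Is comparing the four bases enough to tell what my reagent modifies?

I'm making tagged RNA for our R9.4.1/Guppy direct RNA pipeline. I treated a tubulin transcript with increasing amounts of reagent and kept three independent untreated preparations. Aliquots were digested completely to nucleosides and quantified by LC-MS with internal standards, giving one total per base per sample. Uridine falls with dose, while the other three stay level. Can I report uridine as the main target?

Yes, provided the decline clearly exceeds the variation among your untreated preparations.

A result pointing to U deserves suspicion when it comes from pooled base-calling errors in R9.4.1/Guppy direct RNA reads. There, uridine is miscalled most readily and can show the largest increase even when cytidine bears the modification, possibly because neighboring bases occupy the pore together. You would then need to correct each position against unmodified RNA and see which bases fill the most changed sites.

Your numbers, though, come from a complete digest measured by LC-MS. Each nucleoside has been cut away from its neighbors and identified by retention time and mass, with no base-caller involved. Sequencing the material later has no bearing on that measurement.

Go ahead with the ordinary comparison. Quantify each nucleoside against its internal standard, adjust for RNA input, and plot the fraction lost, 1 − treated / untreated, against dose with the replicate spread. Report uridine as the main target. Finding the expected uridine adduct growing in the same samples would be the usual confirmation.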